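An early effect can fade or be compensated for before it is measured.

Stimulated blood cells from mangabey monkeys release interferon only briefly. To stain it, researchers must trap it inside the cells by blocking secretion, and a late block makes a real response seem absent.

Likewise, cycloheximide, which stops protein synthesis, initially suppresses the induction of certain genes. Their transcripts then recover, probably through stress signals and missing repressors, so a late sample wrongly suggests that they never needed new protein.

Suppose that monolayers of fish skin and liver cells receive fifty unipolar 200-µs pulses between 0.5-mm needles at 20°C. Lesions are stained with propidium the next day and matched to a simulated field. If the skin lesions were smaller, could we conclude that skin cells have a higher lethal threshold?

Again, an unsampled interval allows the first effect to be erased, though by different means.

| Early effect | Eraser | False reading |
|---|---|---|
| Interferon burst | Secretion, shutdown | No response |
| Suppressed transcript | Catch-up | No inhibition |
| Wide lesion | Probably shedding, repopulation | High threshold |

The skin cells might simply close gaps faster. Evidence for shrinkage is mixed even in mammalian cultures, so test it in fish. Stain both lines at 2–4 hours and in separate wells up to 24, comparing each line's largest lesion after resealing.

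Long pulses add an unrelated risk: bubbles on a thin cathode can redirect current unpredictably. Enlarge it to about 1.2 mm, revise the simulation, inspect for gas, and measure beside the thin anode.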